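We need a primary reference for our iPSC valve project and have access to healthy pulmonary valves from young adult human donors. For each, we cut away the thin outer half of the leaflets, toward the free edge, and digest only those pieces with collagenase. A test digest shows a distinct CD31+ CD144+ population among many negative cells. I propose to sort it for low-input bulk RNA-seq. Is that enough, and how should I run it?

Yes, the CD31+ CD144+ gate is enough for this material. It causes trouble when vascular and endocardial cells share a suspension, as they do in iPSC valve differentiations. There, both pass the gate, and you would collect LEPR+ CLDN5− cells to keep vascular transcripts out of the profile. You are digesting only the thin distal part of healthy leaflets, which has no blood vessels. Its endothelium is the valve surface itself, so further subtype gates would cost scarce cells with no vascular population to remove.

1. Keep the tissue cold and process it promptly. Rinse off blood thoroughly, and use the same dissection boundary for every donor.
2. Digest for the shortest time that releases the endothelium, holding that time constant, since warm digestion induces stress genes. Wash and filter the suspension.
3. Stain on ice for CD31 and CD144, and add a viability dye. Include CD45 to exclude leukocytes, some of which carry CD31.
4. Set compensation with single-stain controls and boundaries with fluorescence-minus-one controls. Beads can spare cells when compensating the antibodies.
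5. Gate live singlets, exclude CD45+ events, and collect CD31+ CD144+ cells into lysis buffer. Save some CD45− cells lacking both endothelial markers as an interstitial comparator. When numbers allow, sort a few endothelial cells into ordinary buffer and rerun them to check purity.
6. Extract RNA and assess its integrity. Confirm by qPCR that CDH5 and PECAM1 are strongly enriched over the comparator, and that COL1A1 and PTPRC are low. Little NPR3 is no cause for concern in valve endothelium.
7. Prepare all libraries with the same low-input kit, treating each donor as one biological replicate.

You can describe these samples as adult pulmonary valve endothelium, pooled from both leaflet surfaces, because the dissection establishes where they came from.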